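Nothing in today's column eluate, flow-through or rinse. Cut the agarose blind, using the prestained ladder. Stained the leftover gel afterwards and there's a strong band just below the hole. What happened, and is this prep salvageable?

You almost certainly cut just above your band, so the column had nothing to bind. Prestained ladders are unreliable position guides, especially on native gels. The prep is probably salvageable because the material is still in the gel.

1. Photograph the gel, cut out the band and keep it cold and moist.
2. If it is Coomassie-stained or fixed protein, destain it and submit it for in-gel digestion and MS, or equilibrate it in SDS sample buffer, melt it and load it warm for SDS-PAGE. Skip the column.
3. If you need active protein, fixation means rerunning the sample. An unfixed band can be extracted as usual.

Next time, stain a duplicate guide lane, align it with the unstained gel, and keep the neighbouring slices until you've confirmed recovery.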